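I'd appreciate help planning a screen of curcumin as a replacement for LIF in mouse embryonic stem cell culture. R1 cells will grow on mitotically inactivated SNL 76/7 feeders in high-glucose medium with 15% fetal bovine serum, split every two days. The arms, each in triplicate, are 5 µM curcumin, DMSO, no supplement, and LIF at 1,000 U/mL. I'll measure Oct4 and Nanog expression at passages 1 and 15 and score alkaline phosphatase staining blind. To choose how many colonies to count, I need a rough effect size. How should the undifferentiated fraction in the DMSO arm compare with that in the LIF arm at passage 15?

The size of the difference depends on whether the DMSO arm actually lacks LIF, and with these feeders it won't. SNL 76/7 is an STO fibroblast line engineered to express LIF so that it can support embryonic stem cells. Mitotic inactivation stops the feeders dividing, but they continue to secrete.

Could that supply be too small or short-lived to matter? That is unlikely. The colonies sit directly on the cells producing it, and splitting onto fresh feeders every two days keeps renewing the source. SNL feeders with serum are routinely used to maintain mouse embryonic stem cells without added LIF. The extra 1,000 U/mL may give somewhat tighter colonies or higher Nanog, but it tops up a signal that is already sufficient.

All four arms should therefore retain Oct4, Nanog and alkaline phosphatase staining. Curcumin could appear to replace LIF for 15 passages while doing nothing at all, and counting more colonies would not fix that.

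To test replacement, move the cells to gelatin-coated plates, remove the feeders over two or three passages with LIF present, and then wash and start the four arms. Ordinary embryonic fibroblasts are a poor substitute because they also make some LIF. Without feeders, the DMSO cultures should largely differentiate within roughly a week and may not last to passage 15, so add readings at passages 2 to 5. Roughly 100 to 200 colonies per replicate would easily resolve that contrast.

In the design as written, expect the DMSO arm to be about as undifferentiated as the LIF arm at passage 15, with perhaps 80% or more positive colonies in both as a rough estimate. The effect size is close to zero, so change the culture system before starting the screen.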